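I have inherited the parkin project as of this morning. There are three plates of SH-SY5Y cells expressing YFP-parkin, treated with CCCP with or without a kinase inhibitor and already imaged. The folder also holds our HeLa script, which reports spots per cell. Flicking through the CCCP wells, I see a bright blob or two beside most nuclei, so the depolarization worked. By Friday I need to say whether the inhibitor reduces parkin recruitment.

A quick run of that script could make a real inhibitor look inactive. A blob that loses half its parkin still counts once, even though counts easily distinguish CCCP from vehicle.

Given this morphology, I'll commit now to two readouts per cell: summed punctum area, and mean punctum fluorescence divided by mean fluorescence in the remaining cytoplasm. My size filter must keep the big blobs. Cells lacking puncta get zero area and no ratio, so I'll report their share. If both readouts fall, with cell number and mitochondrial clustering unchanged, that supports reduced recruitment at this time point.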